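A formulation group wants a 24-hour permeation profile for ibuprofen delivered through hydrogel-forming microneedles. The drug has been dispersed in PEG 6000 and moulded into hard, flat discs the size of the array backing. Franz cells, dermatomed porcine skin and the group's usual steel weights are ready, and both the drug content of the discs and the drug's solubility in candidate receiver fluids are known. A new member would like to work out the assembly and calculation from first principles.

Place the disc on the inserted array and hold both down with the ordinary weight. This choice follows from how drug comes to appear in a sample.

First, drug reaches the receiver mainly by diffusing through swollen needles. Second, the needles swell by drawing water from the skin. It follows that they must stay embedded, while the backing must also stay in contact with the reservoir.

With a liquid reservoir, such as a PEG 400 solution, these requirements compete. Whatever presses on the backing must also let liquid through, and a loose permeable weight can release the needles before they hydrate. The cell then reads zero however well the drug might permeate. That case calls for a rigid open grid clamped over a thin spacer that leaves room to swell.

Here the PEG 6000 reservoir is a hard disc. It transmits the load and supplies drug through the same face, so one weight meets both requirements. The usual procedure therefore applies.

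1. Fill the receiver with a fluid that maintains sink conditions, chosen from the measured solubility.
2. Lay the skin on dental wax and press the array in for 30 seconds.
3. Mount the skin in the cell, centre the disc on the backing and add the weight.
4. Seal the donor and sample from early in the run to 24 hours, replacing each withdrawal with fresh fluid.
5. Make the routine check at dismantling that the needles are swollen and embedded.

Finally, all drug that has crossed is either in the receiver or in earlier samples. The cumulative amount at sample n is thus Qₙ = VCₙ + v(C₁ + … + Cₙ₋₁), where V is receiver volume, v is sample volume and C is concentration. Plot Qₙ against time to obtain the profile.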